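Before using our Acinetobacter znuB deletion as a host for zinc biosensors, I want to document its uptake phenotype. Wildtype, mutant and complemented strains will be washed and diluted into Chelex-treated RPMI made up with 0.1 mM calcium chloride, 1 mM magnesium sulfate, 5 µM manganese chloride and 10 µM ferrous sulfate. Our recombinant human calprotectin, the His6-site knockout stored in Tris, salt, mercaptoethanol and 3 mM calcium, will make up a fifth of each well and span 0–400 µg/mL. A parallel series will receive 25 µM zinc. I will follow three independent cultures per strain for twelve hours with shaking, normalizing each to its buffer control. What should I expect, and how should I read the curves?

My top concentration, 400 µg/mL, is about 17 µM of a 24 kDa heterodimer. The His6 knockout retains the His3Asp site, so it can bind about 17 µM zinc while leaving manganese and iron largely available. The 25 µM supplement exceeds that capacity by roughly 8 µM, so rescue should work throughout the series.

The medium's 0.1 mM calcium initially looks low for tight zinc binding. However, storage buffer at a fifth of the volume contributes 0.6 mM, giving about 0.7 mM, or forty calcium ions per dimer at the top dose. That should be sufficient. Mercaptoethanol and Tris could affect growth, but every well, including the buffer control, receives the same amount.

Residual zinc is less certain and is probably below 1 µM after Chelex. Even 25 µg/mL protein supplies about 1 µM of sites, so inhibition could begin steeply at low doses. I expect the mutant to slow or plateau at less calprotectin than wildtype, with complementation restoring most of the difference. It may already struggle in buffer alone, in which case normalization could understate its defect. My existing buffer wells with and without zinc will reveal that.

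I will run the experiment as designed and read the raw curves before the normalized ones. Greater mutant sensitivity, reversed by both complementation and zinc, will support defective high-affinity zinc uptake, although growth measures transport only indirectly. Poor mutant growth without calprotectin supports the same reading if both rescues work, but ratios to that weak baseline will mean little. Inhibition that persists with 25 µM zinc is something I should not attribute to zinc withholding.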